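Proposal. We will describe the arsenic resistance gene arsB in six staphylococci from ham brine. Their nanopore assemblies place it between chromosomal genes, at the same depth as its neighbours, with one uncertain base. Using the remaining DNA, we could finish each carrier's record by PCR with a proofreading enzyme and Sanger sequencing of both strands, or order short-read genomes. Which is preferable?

Review. Polymerase errors are little concern when a proofreading enzyme's product is sequenced in bulk.

I did pause over a detection being verified from its own product, since the two results can share a mistake. With isolates from mixed communities, trace template can yield a correct, repeatable amplicon even after five restreaks, and so make a noncarrier look positive. That misleads us only when ownership of the gene rests on amplification alone.

Here it rests on the assemblies. Carriage requires about one or more copies per genome, or the gene's presence in the genome sequence, and you have both the depth and the flanking genes. A trace could not supply that coverage. The remaining task is to read one base, which Sanger sequencing does well. Take the first option, with primers about 200 bases to either side, and complete the records.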